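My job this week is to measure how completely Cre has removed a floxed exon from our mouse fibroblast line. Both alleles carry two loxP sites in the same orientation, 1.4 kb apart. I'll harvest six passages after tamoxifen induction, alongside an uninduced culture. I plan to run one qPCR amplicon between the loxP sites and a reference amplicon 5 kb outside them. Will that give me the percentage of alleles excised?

The usual approach is to divide one target by one reference, and its flaw is that it sees only events that interrupt the target. That matters when breakpoints vary. HPV can integrate by breaking outside E2, for example, leaving a normal E2 ratio, so that job needs amplicons across several regions.

Do my breakpoints vary? They don't. Cre recombines the two loxP sites, and every excision removes the same segment, including my target. More amplicons inside it would only count the same event again. The excised circle could still amplify soon after induction, but six passages will have diluted it away. One ratio is right here.

First, I'll check on the allele map that the target lies wholly between the sites and that both primer pairs are unique in the genome.

Second, I'll extract DNA from the induced and uninduced cultures in the same way and load similar amounts.

Third, I'll run a dilution series of uninduced DNA for each amplicon, giving each its own standard curve. Samples will go in triplicate within that range, with no-template wells on the same plate.

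Fourth, I'll convert the Cq values to quantities and calculate R = target/reference for each culture. The fraction of alleles still floxed is R(induced)/R(uninduced), so

percentage excised = 100 × [1 − R(induced)/R(uninduced)].

A normalized ratio of 0.2 would thus mean 80% excision. That figure describes alleles across the culture, since cells that have lost one copy and cells that have lost both contribute to the same total.

Last, I'll repeat the calculation for each independently induced culture and report the mean and spread, normalizing each to its uninduced partner.

I'm ordering the two primer pairs and going ahead as planned.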